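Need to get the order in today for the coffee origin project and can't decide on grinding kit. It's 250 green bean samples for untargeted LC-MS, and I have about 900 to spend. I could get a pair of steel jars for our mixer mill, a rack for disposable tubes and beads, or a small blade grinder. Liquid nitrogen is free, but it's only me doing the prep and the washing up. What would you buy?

I'd buy the steel jars, ideally 25 or 50 mL screw-top ones with a large ball each. Green coffee is very tough, and freezing it in steel gives a fine powder from enough beans to represent the lot. Before ordering, confirm that they fit your mill, are rated for liquid nitrogen and come within budget including balls. Spend anything left on spare seals.

Start with 15 to 20 beans in a 50 mL jar, keeping it no more than a third full. Cool the closed jar in nitrogen until the vigorous boiling stops, then mill for one to two minutes at 25 to 30 Hz, recooling and repeating if needed. Never seal liquid nitrogen inside.

The price is washing up: 125 paired runs will probably take you about a week. Prefreeze the next beans while milling, and wash with water and then methanol between samples, drying fully before recooling. Randomize the order so that grinding day doesn't track origin.

Disposable tubes would win if the coffee arrived already ground, but small ones hold too few beans, struggle to break them and can crack when cold. Dry milling with steel beads also scratches the plastic, which can then leach into solvent, so you'd still want to weigh each powder into a clean tube for extraction. The blade grinder gives coarser, less even powder and still needs cleaning, though it is a workable fallback with frozen beans and a 0.5 mm sieve if the jars cost too much.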